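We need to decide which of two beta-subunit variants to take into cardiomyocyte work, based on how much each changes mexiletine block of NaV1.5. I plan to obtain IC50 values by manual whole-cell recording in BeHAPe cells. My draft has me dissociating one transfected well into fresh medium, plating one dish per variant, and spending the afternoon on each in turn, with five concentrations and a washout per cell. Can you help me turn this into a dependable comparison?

Your choice of variant needs stable recordings, and this draft may yield very few. BeHAPe membranes bleb after exposure to fresh medium or pipetting shear, which can stop seals forming whichever subunit you express. They also keep good morphology for only about 30 minutes in bath solution. In a long dose series, deterioration could be mistaken for block.

First, allow more than a week to make conditioned medium. Maintain cells in IMDM with 10% serum for seven days beyond confluence, then collect the medium, pass it through a 0.22 µm filter and hold it at 4°C.

Meanwhile, enrich for diploid cells, which are easier to patch, using light scatter without toxic Hoechst staining. Reverse-transfect with GFP included.

The next day, harvest with Versene. Use conditioned medium for the wash and resuspension, and immediately put the cells through 10 µm nylon mesh. Let the mesh do the separating, with only a little gentle pipetting. Seed many 35 mm plastic dishes at low density in the same medium, and record 12–16 hours afterward.

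Start a timer as each dish enters the bath. Sealing, stabilization, baseline and drug must all fit into that half hour, so budget one cell per dish. Apply only as many concentrations as can equilibrate in time, build the curve across cells, and include vehicle recordings of equal length.

Select smooth, similarly fluorescent cells and use 1.5–2 MΩ pipettes. Require 5–10 pF, 1–12 nA, access below 6 MΩ and compensation over 90%. Fit the fraction of current remaining to 1/[1 + (C/IC50)^h], where C is concentration and h is the Hill slope.

Some blebbing will persist. The handling advice rests on a single group's qualitative experience, with no known seal rate, so use a practice session to estimate how long the comparison will take.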